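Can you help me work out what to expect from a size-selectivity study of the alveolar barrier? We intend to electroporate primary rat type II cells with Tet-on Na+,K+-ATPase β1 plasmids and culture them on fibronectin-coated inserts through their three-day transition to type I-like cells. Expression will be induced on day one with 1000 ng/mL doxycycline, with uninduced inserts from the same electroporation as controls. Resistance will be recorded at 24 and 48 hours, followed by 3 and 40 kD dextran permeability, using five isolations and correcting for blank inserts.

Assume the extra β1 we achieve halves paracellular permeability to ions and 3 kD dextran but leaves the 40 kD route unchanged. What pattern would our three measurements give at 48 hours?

Resistance varies inversely with ion permeability, while dextran flux follows its own route's permeability directly. Only induced inserts receive doxycycline, so could it alter the transition to type I-like cells? Your dose is about 2 µM, a routine induction level below the tens of micromolar generally needed for substantial metalloproteinase inhibition. Two days' exposure is unlikely to redirect a transition driven strongly by the culture conditions, let alone enough to rival a twofold barrier change.

At 48 hours, relative to uninduced inserts, expect roughly doubled blank-corrected resistance (somewhat less if transcellular conductance is appreciable), halved 3 kD dextran permeability and unchanged 40 kD permeability.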